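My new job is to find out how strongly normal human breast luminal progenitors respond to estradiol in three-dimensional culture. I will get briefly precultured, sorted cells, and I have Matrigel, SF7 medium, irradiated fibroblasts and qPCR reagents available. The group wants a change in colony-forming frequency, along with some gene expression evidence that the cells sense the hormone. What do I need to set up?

Most people would begin by mixing in fibroblasts to keep the progenitors happy. But those feeders come close to doubling colony-forming frequency in the vehicle wells, and estradiol then has only a small further effect. Densely seeded progenitors on their own show something like a twofold response. Precultured cells like mine also hold their starting frequency for two weeks in dense gels, so I don't need the support.

I'll set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate and add 50,000 progenitors. For the first seven days they get phenol red-free SF7 with bovine pituitary extract at 100 µg/mL. For the next seven they get phenol red-free SF7 with ethanol, 10 nM estradiol, or estradiol and 500 nM fulvestrant. That receptor antagonist should wipe out the increase.

Then I'll dissociate the gels and put every arm through the same colony assay, which is where my fibroblasts are useful. My number is colonies per epithelial cell plated, so I'll describe it as a frequency and make no claim about total yield.

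Since other labs' results don't all agree, I want my own check. I'll divide one sort between gels with no feeders and gels with 200,000, giving each kind vehicle or estradiol. Progenitor numbers must match, or I couldn't separate feeders from density. Masking would show up as a higher control frequency and a weaker fold response in the cocultures.

For expression, spare gels get 48 hours of estrogen-depleted medium before hormone or vehicle. I'll measure PGR, GREB1, H19 and ESR1 together at 24 hours, and maybe again on day seven. I regard that set as provisional in feeder-free gels. Estradiol usually induces PGR in normal breast cultures, but I won't abandon one just because PGR and TFF1 sit still.

I'll book a sort large enough for dense wells and make progenitors alone my primary experiment.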